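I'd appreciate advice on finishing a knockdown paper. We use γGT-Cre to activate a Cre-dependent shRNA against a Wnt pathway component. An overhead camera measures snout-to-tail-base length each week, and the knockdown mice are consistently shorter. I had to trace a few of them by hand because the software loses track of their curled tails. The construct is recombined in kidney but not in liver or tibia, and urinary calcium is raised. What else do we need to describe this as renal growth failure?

Those curled tails catch my attention, because they may signal abnormal axial development. γGT-Cre can recombine in the spine while long bone remains negative, and your hairpin would stay on in every descendant of a recombined cell. Wnt signalling helps build the body axis, so the camera could be measuring a local spinal defect.

Start by testing vertebrae and cord separately for recombination in several mice, both curly and straight-tailed. Include ear to screen for germline activation. Radiograph knockdowns and controls for wedged or fused vertebrae, and score the next litters' tails at birth.

Measure tibial length too. Short, unrecombined tibiae with consistent mineral and hormone changes would support a systemic contribution. Normal tibiae with a malformed, recombined spine would favour a local cause. You may find both.

The spinal evidence for this driver comes from just one gene, so check with an embryonic reporter that any recombined cells express your target. Then try an independent proximal tubule driver. Until that is done, report the shorter bodies without assigning them to the kidney.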